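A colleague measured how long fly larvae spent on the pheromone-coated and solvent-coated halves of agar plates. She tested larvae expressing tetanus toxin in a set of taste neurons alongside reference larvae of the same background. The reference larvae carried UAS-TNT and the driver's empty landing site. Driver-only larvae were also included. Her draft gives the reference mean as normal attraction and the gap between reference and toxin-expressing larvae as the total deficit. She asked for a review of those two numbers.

Both quantities are defined correctly, and she can proceed with her analysis.

The thing to check in a tetanus toxin experiment is which animals supply the normal score. When they express the inactive toxin, IMPTV, they can be partly impaired and fall between non-expressing and silenced animals. Their mean then understates normal attraction. Her reference larvae, however, have an empty landing site and thus no GAL4 to drive either toxin. They are already the appropriate baseline, and their score needs no adjustment.

She should finish in the usual way.

1. Calculate preference for each plate as (time on pheromone − time on solvent)/total time. Zero indicates no preference, and positive values indicate attraction.
2. Treat each plate as one replicate, since larvae sharing a plate also share its coating and handling.
3. Average the plates within each genotype. Report the reference mean, B, with its confidence interval as normal attraction at this dose.
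4. Subtract the toxin group's mean, T, to obtain the total deficit, B − T. Use Tukey's method for confidence intervals on the differences among her three genotypes.
5. Inspect the difference between reference and driver-only larvae. A small difference with a narrow interval argues against an important GAL4 effect, whereas a nonsignificant test alone would not establish that.
6. State the full genotypes and the dose in the figure legend, so that readers can see what the baseline represents.

Her phrase "total deficit" should stay, because it covers everything that follows from expressing the toxin in these cells. If she later wants to isolate the part caused by synaptic block, she will need an IMPTV group run alongside the others. Neither number in the current draft depends on that group.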